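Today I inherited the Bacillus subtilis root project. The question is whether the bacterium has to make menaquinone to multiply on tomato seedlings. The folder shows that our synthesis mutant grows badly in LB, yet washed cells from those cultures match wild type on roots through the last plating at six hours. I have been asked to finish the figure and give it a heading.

I can't write "dispensable" yet. Menaquinone stays in washed membranes and gets reused, and an amount inadequate for LB might cover several divisions on roots. I'll raise both strains in defined medium at two menaquinone levels, one ample and one that caps the mutant's yield without killing it. Each culture goes onto seedlings with and without added menaquinone, and I'll sample later too. A rescuable defect confined to the depleted mutant would point to carryover. That explanation rests on growth evidence from another species, so I need this check here.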